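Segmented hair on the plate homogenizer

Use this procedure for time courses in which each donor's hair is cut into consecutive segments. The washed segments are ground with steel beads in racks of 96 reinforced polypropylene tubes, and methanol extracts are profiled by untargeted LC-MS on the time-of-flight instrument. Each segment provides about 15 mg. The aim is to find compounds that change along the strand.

Most people would first dispense methanol across the milling rack, since this is quick and keeps all the powder. However, the beads scuff these tubes just as they do individual ones, and solvent leaches contaminants from the damaged plastic despite its reinforcement. Those compounds can suppress real signals, which no blank filter can bring back. Step 4 therefore matters most.

1. Remove surface residues by rinsing the tubes three times with methanol and the beads three times each with water and isopropanol. Let both dry fully.
2. Dry the segments under vacuum for about five hours, until their mass is steady, because hair retains hidden water.
3. Grind snipped hair with three beads for about 30 seconds, adjusting to the shortest time at which blank-filtered feature counts plateau. Add no liquid, as it hinders pulverization.
4. **Move each dry powder into its own clean, tared tube and weigh it.** Hold back the beads, and neither scrape nor rinse the old tube, since that would carry contaminants over.
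5. Extract with 1 mL of methanol, sonicating for one hour in an ice bath to limit heating.
6. Spin until clear and take a fixed volume, so that segments remain comparable.
7. Concentrate by vacuum evaporation at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and pipette into glass inserts.
8. Set the injection volume with pooled extract to maximize features with little saturation.
9. Divide intensities by transferred mass, so that uneven losses do not resemble changes over time.
10. Reject features below three times their level in blanks that underwent every step, including milling and a mock transfer.

Support for the transfer is limited, so compare feature counts and total signal in transfer blanks and blanks extracted in the rack. Also inspect samples for polymer series, because debris can accompany the powder.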